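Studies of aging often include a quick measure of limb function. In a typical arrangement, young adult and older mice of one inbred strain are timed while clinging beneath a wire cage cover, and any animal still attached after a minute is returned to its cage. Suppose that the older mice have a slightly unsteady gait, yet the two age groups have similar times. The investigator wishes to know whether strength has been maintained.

The same duration can represent very different abilities. A vigorous animal climbs about, whereas an impaired one may settle in one spot and hang from hooked hind feet and a coiled tail. Adding animals does not correct this. Video should therefore be scored for both kinds of anchoring and for time spent climbing.

If the ages use different tactics, or most animals last the minute, move to a support too narrow to walk on. A metal rod 3 mm across and about 90 cm long is fixed between uprights roughly 60 cm above padding. Each mouse receives three attempts of up to 60 seconds. The observer notes when it falls and whether it hoists its hindquarters and advances. Reaching an upright is a success, however soon it happens. Attempts are compared individually, with Welch's test or, when successes are common, with censoring.

The approach rests on evidence from a single mutant line, so confirm that young mice learn the task and that the times agree with the footage. Coordination, trunk control and body weight can also contribute to an age difference.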